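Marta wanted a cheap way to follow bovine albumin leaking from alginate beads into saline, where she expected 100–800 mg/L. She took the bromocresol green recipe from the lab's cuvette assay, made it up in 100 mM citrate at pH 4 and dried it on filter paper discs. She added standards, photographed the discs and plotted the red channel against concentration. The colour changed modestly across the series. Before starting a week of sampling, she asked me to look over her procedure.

Remake the discs at pH 5, with 2.5 mM dye in only 10 mM citrate. The cuvette pH keeps the blank yellow, but on paper it can be too acidic, and going up one unit can steepen the calibration two- to threefold. The cause is unsettled, although a wet spot need not share the pH of its stock buffer. Marta's buffer is also too strong, since 100 mM can flatten and bend this dye's response.

The guidance rests on one laboratory's work, so she should check it with triplicate calibrations at pH 4, 5 and 6 in one session, reading the red channel after 15 minutes. She should compare slope, linear range and detection limit (3.3 times the intercept's standard deviation divided by the slope magnitude). A greener blank is no reason for rejection, but pH 6 may be linear over too narrow a range for her samples.

She should then vary citrate strength, rechecking pH after any large change. Finally, she should compare standards in saline and in medium from albumin-free beads, and confirm accuracy with spiked samples.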